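When does a stain stop meaning what I learned it meant? I've been reading about human retinal organoids without the tumour suppressor RB1. Their dividing cone precursors take up stains normally used for ganglion and horizontal neurons, so those neurons appear to proliferate. The suggested safeguard is a cone marker on every counting section.

What I take from this is that a change of tissue or state can put a familiar badge on a different cell.

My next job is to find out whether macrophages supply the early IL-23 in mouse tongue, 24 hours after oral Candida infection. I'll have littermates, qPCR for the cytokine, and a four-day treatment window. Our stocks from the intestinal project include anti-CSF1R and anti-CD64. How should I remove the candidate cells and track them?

Those antibodies would be my neuronal stains, and Langerin⁺ dendritic cells my cone precursors. In tongue they are CD64-high and make IL-23, which I could easily attribute to macrophages. An extra stain fixes only the counting, though. It can't make a depletion selective.

No analogy would have told me the rest: four days of CSF1R blockade largely deletes these dendritic cells in infected tongue, while Langerin⁻ macrophage-like cells persist at about control numbers. This is unexplained and only narrowly tested.

I'll therefore treat AFS98 as a way of removing Langerin⁺ cells, giving 2 mg on day −3 and 0.5 mg on days −1 and 0, and verify their loss by absolute counts against infected isotype controls. For the macrophage question, I'll sort CD11c⁺MHCII⁺ subsets by CD11b and EpCAM, the live-cell substitute for Langerin, and measure IL-23 transcripts in each.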